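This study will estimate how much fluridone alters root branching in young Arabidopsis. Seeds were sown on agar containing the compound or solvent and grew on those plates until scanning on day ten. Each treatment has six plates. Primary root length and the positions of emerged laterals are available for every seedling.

The analysis will use whole roots. Separate scoring of older and newer root is needed after transfer to fluridone, when existing tissue gains laterals and subsequent growth loses them. These seedlings germinated on the compound, so there is no stretch of root grown before treatment to score separately.

We will compare total emerged laterals, primary length and density, with plates as replicates. Density will be lateral number divided by the distance from the root–shoot junction to the youngest emerged lateral. Unbranched seedlings will contribute zero counts, with density left undefined.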